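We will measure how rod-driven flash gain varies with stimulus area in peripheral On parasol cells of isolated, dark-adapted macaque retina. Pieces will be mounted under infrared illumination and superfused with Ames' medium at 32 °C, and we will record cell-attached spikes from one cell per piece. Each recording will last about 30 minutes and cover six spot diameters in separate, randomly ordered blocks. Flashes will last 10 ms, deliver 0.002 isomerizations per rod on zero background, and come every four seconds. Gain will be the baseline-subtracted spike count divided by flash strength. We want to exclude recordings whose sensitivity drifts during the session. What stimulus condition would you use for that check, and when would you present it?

At 0.002 isomerizations per rod, about one rod in five hundred catches a photon on each flash. Even a rod illuminated on every trial averages only about one isomerization from the whole session. Bleaching and cumulative adaptation should therefore be negligible, and extra flashes at this strength should cost only time.

Those signals pass through rod bipolar and AII amacrine cells to cone bipolar terminals, where weak pooled input can be lost to thresholding. If the receptive field center collects from several thousand rods, filling it delivers roughly ten isomerizations. A tiny spot would often deliver none, making a noisy monitor. A very large spot could recruit inhibition, whose drift might mask a change in excitation.

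The surviving input then becomes spikes. A brighter probe would look more reproducible, but it could saturate the response or overwhelm a shifting threshold, hiding the loss I care about. The experimental strength over the center should leave room for change in either direction, and four seconds should allow recovery.

The counts are next grouped into blocks, so any drift becomes an apparent effect of diameter within that cell. Random ordering helps across cells but cannot identify a bad recording. Spontaneous firing is too indirect a measure, and probes only at the ends would miss a temporary dip.

Finally, I have about 450 trials. Seven reference sets of fifteen flashes leave around 57 trials per diameter. Photon noise alone gives each set nearly ten percent uncertainty, so rejecting a cell for one modest deviation would waste stable recordings.

I would present one fixed, center-filling spot, for 10 ms at 0.002 isomerizations per rod on zero background, fifteen times at four-second intervals before the first block and after every block. I would exclude recordings whose baseline-subtracted reference count shifts by more than about thirty percent across consecutive sets. I am reasonably confident this will catch substantial drift, though subtle changes will escape it.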